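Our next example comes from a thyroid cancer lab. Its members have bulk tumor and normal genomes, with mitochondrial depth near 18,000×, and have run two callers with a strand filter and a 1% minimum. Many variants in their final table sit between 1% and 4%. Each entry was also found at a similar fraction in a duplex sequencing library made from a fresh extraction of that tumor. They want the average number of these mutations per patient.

The usual approach is to count the filtered calls and divide by the number of patients, and its weakness is that all those filters judge the same reads. In ordinary bulk libraries, systematic errors at 1–5% can pass every one, however deep you sequence, sometimes leaving an excess of T>G. When those reads are your only evidence, you start at 5% and let the spectrum tell you whether to descend.

But look at what else this lab has. Every entry turned up again in an independent duplex library. Duplex sequencing requires agreement between the two strands of one original DNA molecule, which is much stronger evidence than forward and reverse reads from different molecules. An error made while preparing or reading the first library would not be expected to reappear there at a similar fraction.

So we go ahead and count. Keep the entries between 1% and 4%, add up the table, and divide by all patients, including those with none. Report the result as confirmed mutations per patient at 1% heteroplasmy or above.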